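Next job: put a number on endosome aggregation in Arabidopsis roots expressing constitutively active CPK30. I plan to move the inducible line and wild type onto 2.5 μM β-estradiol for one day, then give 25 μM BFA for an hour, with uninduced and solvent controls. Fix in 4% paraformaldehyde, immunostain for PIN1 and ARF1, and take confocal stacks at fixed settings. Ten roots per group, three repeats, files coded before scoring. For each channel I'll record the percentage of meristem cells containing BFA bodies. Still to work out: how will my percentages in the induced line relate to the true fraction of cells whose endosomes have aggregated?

A cell scores positive when enough antigen gathers into a compact body to stand out from the cytoplasm. PIN1 reports cargo that has reached the aggregate, whereas ARF1 reports the Golgi and trans-Golgi network/early endosome membranes themselves.

ARF1 cycles on and off membranes, so the kinase could conceivably displace it and leave aggregates unlabelled. However, ARF1 normally labels BFA bodies strongly in Arabidopsis roots, and a modest loss would only dim them. Changing a yes-or-no score would require substantial displacement, for which nothing here gives evidence. It would also be visible as diffuse staining in induced roots without BFA. A true failure to aggregate would instead leave distinct, scattered ARF1 puncta after treatment.

PIN1 is more easily dissociated from aggregation, since reduced abundance or endocytosis could leave an existing body short of cargo. It is also expressed mainly in the stele and endodermis, so counting all meristem cells would lower its percentage even in wild type. Comparing both channels within PIN1-expressing cells handles this, and PIN1-negative, ARF1-positive bodies would reveal a cargo effect.

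The ARF1 percentage should therefore approximate the true fraction of cells with aggregated endosomes, missing mainly very small bodies, and the PIN1 percentage should be similar or somewhat lower in the same cells. If induction has no effect on aggregation, ARF1 scores should match the BFA-treated controls. A fall in both channels, with ARF1 remaining punctate, can be read as reduced aggregation, so the plan can proceed as designed.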